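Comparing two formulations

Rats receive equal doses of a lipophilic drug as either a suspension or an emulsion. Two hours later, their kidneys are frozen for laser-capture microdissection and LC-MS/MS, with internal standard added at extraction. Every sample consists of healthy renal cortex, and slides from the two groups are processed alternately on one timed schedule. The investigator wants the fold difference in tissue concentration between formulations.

The natural first step is to divide one group's geometric mean by the other's, and here that is correct. Microdissection distorts ratios when different tissues lose different fractions of drug, which extraction standards cannot detect. Such comparisons need homogenates of each tissue from the same animals.

These samples are all one tissue, handled identically, so the recovered fraction cancels. Take logarithms of the concentrations, using one value per rat, calculate the difference between group means with its confidence interval, and exponentiate. Report that fold difference without correction, remembering that absolute concentrations may still read low.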